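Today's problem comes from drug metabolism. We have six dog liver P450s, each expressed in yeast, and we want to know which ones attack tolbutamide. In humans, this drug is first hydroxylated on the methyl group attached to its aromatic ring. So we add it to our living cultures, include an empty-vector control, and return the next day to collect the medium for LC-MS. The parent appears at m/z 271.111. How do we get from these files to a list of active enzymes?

A quick list based on hydroxytolbutamide alone could leave out your best enzyme. That product is a primary alcohol, and it has spent hours among living cells. The P450 or yeast dehydrogenases may have carried it on to the carboxylic acid. Won't yeast reductases bring it back? They can reduce the aldehyde, but acid formation is effectively irreversible, so both intermediates can drain away.

You should therefore extract three ions: 287.106 for the alcohol, 285.090 for the aldehyde and 301.085 for the acid. With this drug, either alcohol or acid could dominate. Look for small peaks, require them to exceed the empty-vector background, and confirm them by fragmentation or a standard. Acid that depends on the P450 supports the first hydroxylation, whichever enzyme finished the job.

Suppose all three traces are flat. Turnover of an easier substrate tells you that the enzyme works, but cells can still miss its activity toward your drug. Test microsomes before you write "inactive." And if you began with negative microsomes, try whole cells, because either assay can fail you.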